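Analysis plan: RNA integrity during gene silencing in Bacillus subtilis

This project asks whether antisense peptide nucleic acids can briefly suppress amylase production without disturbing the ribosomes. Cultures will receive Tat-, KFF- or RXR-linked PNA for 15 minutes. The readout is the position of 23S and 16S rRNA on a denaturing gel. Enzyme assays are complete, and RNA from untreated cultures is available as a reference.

Validate extraction separately on cells treated with every intact conjugate before interpreting any band. Divide each targeting and scrambled culture in two. Lyse one half in hot formamide and the other with lysozyme, starting from 0.5 mg/mL in TE at pH 8.0 for five minutes at room temperature. Purify both on miRNeasy columns at 60% ethanol. Process untreated and free peptide cultures likewise, and compare 80 ng per lane on 6% polyacrylamide containing 7 M urea.

This precaution is needed because treatment can change how an extraction performs. Formamide preparations from Tat-PNA-treated Salmonella have strongly displaced 23S and 16S bands even after purification, while lysozyme preparations from the same columns migrate normally. The effect is not known for Tat alone or for KFF and RXR conjugates at 5 μM, so those controls can give false reassurance.

Displacement that is shared by the scrambled conjugate and disappears with different lysis will be classified as an extraction artifact. Evidence is limited to one Salmonella strain, so both band behavior and adequate lysis must be established in Bacillus.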